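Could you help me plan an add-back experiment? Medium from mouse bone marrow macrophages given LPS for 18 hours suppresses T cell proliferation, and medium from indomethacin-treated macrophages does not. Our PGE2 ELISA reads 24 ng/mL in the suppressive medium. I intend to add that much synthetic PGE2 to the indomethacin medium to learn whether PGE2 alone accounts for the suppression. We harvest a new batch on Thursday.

Set the add-back dose by isotope-dilution liquid chromatography with tandem mass spectrometry (LC-MS/MS). An ELISA can read notably high in this medium, probably because its antibody also binds PGD2, thromboxane or other cyclooxygenase products. You could then restore suppression with more PGE2 than your macrophages ever made. Indomethacin removes those lipids too, so it cannot validate the kit, and neither can linear dilution or good spike recovery.

1. On Thursday, snap-freeze cell-free supernatants immediately, in paired aliquots for the two assays. Book a lipidomics facility if needed.
2. Add a known 2–3 ng of PGE2-d4 per 1 mL before extraction, so that losses are corrected. Include medium blanks and known PGE2 spikes.
3. Extract with acidified isopropanol and hexane, again with hexane, and finally with chloroform and methanol. Dry the pooled organic layers and redissolve in 100 µL methanol.
4. Use a C18 column and negative mode, monitoring m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4. Confirm with authentic standards that PGD2 elutes separately, because it shares the PGE2 transition.
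5. Require a signal-to-noise ratio of at least five and at least seven points across each peak.
6. Convert the PGE2/PGE2-d4 area ratio to nanograms with a standard curve run alongside, and divide by the starting volume. Add back that concentration, using 1 ng/mL = 2.84 nM.

Labs have had mixed results on this discrepancy, so divide ELISA by LC-MS/MS for each of your pairs. Ratios near one support the kit for these cells and this treatment only.

If you cannot get instrument time, call the 24 ng/mL immunoreactive prostaglandins and regard it as a probable upper estimate. Titrate downward in threefold steps over about a hundredfold range, and do not claim to have matched the natural dose.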